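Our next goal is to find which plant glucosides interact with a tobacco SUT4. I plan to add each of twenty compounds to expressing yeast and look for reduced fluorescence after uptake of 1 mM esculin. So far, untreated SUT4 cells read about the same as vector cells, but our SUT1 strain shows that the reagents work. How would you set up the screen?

Raise the esculin to 8 mM at pH 5 and establish sucrose-sensitive uptake before using any of your compounds. A competition screen needs a signal to reduce, and you currently have none. At 1 mM, a low-affinity carrier can be fully functional yet indistinguishable from vector cells. SUT1 works well at that concentration, so its success cannot tell you whether SUT4 has enough substrate.

Devote the first plate to 1, 2, 4 and 8 mM esculin, fully dissolved, with a vector control for each. This check matters because the higher dose has limited support and findings from different groups disagree. Normalize to OD600 and select a dose that gives a repeatable gap.

On the second plate, include 20 mM sucrose, glucose or sorbitol during uptake. At 8 mM esculin, a fall approaching half with sucrose and little change with the others would support specificity.

Then screen the glucosides under those conditions, keeping sucrose as your reference competitor. Should no gap appear, try radiolabelled sucrose and check that the protein reaches the plasma membrane.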